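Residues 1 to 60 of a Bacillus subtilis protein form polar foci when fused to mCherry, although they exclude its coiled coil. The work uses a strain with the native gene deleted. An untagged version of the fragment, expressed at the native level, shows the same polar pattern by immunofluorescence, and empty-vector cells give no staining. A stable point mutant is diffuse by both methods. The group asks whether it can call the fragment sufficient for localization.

A focus appears when molecules are retained at a site, so a sufficiency claim depends on which parts of the molecule could provide that retention. In a fusion there are two candidates, the fragment and the tag. When mCherry images are the only evidence, the tag's apparent weak self-association might replace a deleted coiled coil and pair fragments that would bind poorly alone. That possibility calls for comparing monomeric and dimerizing tags.

Here, however, the untagged fragment reaches the same place. Those cells contain no fluorescent protein to pair it, and the antibodies arrive after fixation. There is also no full-length protein to carry it to the pole. Retention therefore requires neither the tag nor the deleted region, and a panel of tag variants is unnecessary.

Proceed with ordinary scoring. Divide cells with polar foci by all labeled cells in replicate cultures, compare the result with the point mutant, and report residues 1 to 60 as sufficient for localization in this host. Whether the fragment associates with itself, and whether it retains the protein's function, remain separate questions.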